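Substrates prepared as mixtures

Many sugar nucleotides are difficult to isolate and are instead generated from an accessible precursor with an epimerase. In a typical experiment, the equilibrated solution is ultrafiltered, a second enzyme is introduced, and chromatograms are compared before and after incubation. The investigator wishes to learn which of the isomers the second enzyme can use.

Credit an isomer as a substrate only when it yields product under conditions that exclude interconversion. A membrane may let through enough epimerase to maintain the equilibrium, whereupon removing one isomer depletes them all. How often this happens is unknown, as the evidence is inferred from one system.

To check a filtrate, add fresh precursor and monitor epimerisation for as long as the assay lasts. Simply incubating the equilibrated solution proves nothing. Eliminate any activity by other means, then verify its absence and the sugars' survival. Spontaneous interconversion, and any caused by the second enzyme preparation, must also be excluded.

Next, identify products from the earliest time points onwards. Several substrates normally give several products, so a single product is suspicious unless peaks overlap or the distinguishing stereocentre is lost. Link products to isomers using untreated precursor, purified isomers or simpler mixtures, and reconcile consumption with product and cofactor turnover against a blank lacking the second enzyme. Where interconversion remains possible, product formation shows only that at least one isomer reacts.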